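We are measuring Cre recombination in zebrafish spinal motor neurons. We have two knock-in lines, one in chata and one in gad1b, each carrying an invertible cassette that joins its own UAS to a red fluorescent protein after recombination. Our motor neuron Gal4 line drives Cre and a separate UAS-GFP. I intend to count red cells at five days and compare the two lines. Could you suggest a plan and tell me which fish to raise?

Raise a pan-neuronal Gal4 line with UAS-Cre now, because the gad1b cassette may label no motor neurons even if it is intact. In flies, a UAS reporter within a gene can stay dark despite driver and recombinase, apparently where the host locus is silent. That evidence is narrow and the mechanism unproven, so let your controls decide whether it holds in fish.

1. Confirm host expression by in situ hybridisation. Motor neurons are cholinergic, so predict labelling from chata and little or none from gad1b.
2. For each larva and line, divide double-positive cells by GFP-positive cells. This is a lower bound on recombination.
3. Cross the gad1b line to the pan-neuronal driver with Cre, and look for a reproducible subset of red neurons.
4. Use chata labelling in motor neurons to verify your specific driver and Cre.

If both controls work, a gad1b zero is a valid labelling result for that cell type. Before claiming that the lines recombine at different rates, sort the green cells and run orientation-specific PCR.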